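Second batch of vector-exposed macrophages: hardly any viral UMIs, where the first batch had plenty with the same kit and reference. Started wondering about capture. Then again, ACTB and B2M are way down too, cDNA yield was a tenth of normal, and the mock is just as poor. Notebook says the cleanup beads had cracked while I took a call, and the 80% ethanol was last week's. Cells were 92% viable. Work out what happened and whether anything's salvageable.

You most likely lost the cDNA at the bead cleanup. Overdried, cracked beads elute poorly, and old ethanol may have added to the loss, because it weakens on standing and can wash DNA away. Low housekeeping genes, a tenth of the yield and an equally poor mock all point to general loss rather than viral capture, and 92% viability argues against the cells.

What you can rescue depends on which cleanup it was.

- If it came after amplification, the odds are reasonable, since each molecule had many copies. If you kept the beads, resuspend them in elution buffer for 10 to 15 minutes at 37°C and quantify. Remake the library from that or the remaining cDNA, adjusting index PCR cycles to the input.
- If it came before amplification, unique molecules are gone unless you can re-elute them. Extra PCR or sequencing will mostly add duplicates.

Run the remaining cDNA on a Bioanalyzer and check sequencing saturation. A normal size profile with low saturation justifies a rescue attempt, while high saturation with few UMIs means that library is exhausted. If rescue fails, the data may support broad cell typing, but I'd repeat the batch for viral counts, since negatives here mean little.

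Next time, make the ethanol that day, time the drying for one to two minutes, and keep the beads until QC passes.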